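Samples keep reacting until their reactive components are stopped or separated.

In yeast membranes, an introduced enzyme joins the fatty acid ricinoleate to coenzyme A, while native enzymes split the product again. Measuring only the surviving product makes the introduced enzyme seem to avoid a substrate that it actually prefers.

On nasal swabs, enzymes can degrade RNA during transport. Collecting directly into proteinase K keeps the RNA stable for days, probably by destroying them. Both samples contain an analyte together with something that consumes it.

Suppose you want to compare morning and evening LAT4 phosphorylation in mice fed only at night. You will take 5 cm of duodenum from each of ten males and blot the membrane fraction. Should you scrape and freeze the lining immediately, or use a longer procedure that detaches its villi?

Look for a step that brings target and enzymes together, because losses begin there.

| Case | Target | Destroyer |
|---|---|---|
| Yeast | Reaction product | Native enzymes |
| Swab | RNA | Nasal enzymes |
| Scraping | LAT4 in broken cells | Probably digestive proteases |

Intact LAT4 would be underestimated, potentially concealing the daily change.

Scraping can degrade LAT4 beyond use, so choose villi, which blot well enough to show phosphorylation changes despite the delay. Adding protease, as for swabs, would destroy this target, so wash the enzymes away. Wipe the opened gut, wash three times in calcium- and magnesium-free PBS, and rotate for 30 minutes with 2 mM EDTA. Release villi into fresh PBS before lysis, keeping everything at 0–4°C with protease and phosphatase inhibitors.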